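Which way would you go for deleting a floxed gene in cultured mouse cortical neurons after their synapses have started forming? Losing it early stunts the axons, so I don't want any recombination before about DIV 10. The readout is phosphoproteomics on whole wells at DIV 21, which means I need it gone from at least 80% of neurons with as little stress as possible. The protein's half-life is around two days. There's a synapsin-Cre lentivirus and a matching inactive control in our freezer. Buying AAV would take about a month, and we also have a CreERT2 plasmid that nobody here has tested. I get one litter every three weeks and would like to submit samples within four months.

I'd use the synapsin-Cre lentivirus, added at DIV 10. Nothing can recombine beforehand, and you already have the right control. Allowing three or four days for expression and recombination leaves seven or eight for decay, so roughly 10% of the protein should remain in transduced neurons at DIV 21.

The uncertainty is reaching 80% without stress, so spend the first litter on a pilot:

- Try MOIs of about 1, 3, 5, 10 and 30 by functional titre, or a twofold volume series if you have no titre. Include matched inactive Cre and untreated wells.
- Compare 0, 10 and 30 U/ml fresh bovine testicular hyaluronidase, added with the virus, since maturing neurons build a hyaluronan-rich matrix that appears to limit access. Rat cultures tolerate these doses, but confirm in mouse, and don't go higher, as it becomes toxic.
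- Save half the conditioned medium before adding virus, then use it to replace the virus-containing medium after 48 hours, because older neurons tolerate fresh medium poorly.
- Count the NeuN-positive cells with nuclear Cre, or better, loss of your protein. Blot at DIV 14, 17 and 21, remembering that glial expression can leave a residual band.
- Choose the lowest virus dose that comfortably clears 80% with normal neuron counts and neurites. Test it on wild-type neurons if possible, since inactive Cre doesn't control for DNA damage from active Cre. Hyaluronan affects synaptic signalling, so keep the enzyme only if it helps and leaves key phosphosites unchanged at DIV 21, and treat both groups identically.

Use the next three litters as biological replicates, which puts your last harvest about twelve weeks after the first plating and leaves roughly one litter spare. Check now that you have enough of one virus batch, and confirm that the pilot's protein yield meets the facility's needs. Harvest quickly into denaturing buffer with phosphatase inhibitors, alternating conditions and keeping the time since feeding constant.

AAV is the better choice if lentivirus only reaches 80% at toxic doses. Stain some pilot wells at DIV 15 and order immediately if coverage looks poor even with hyaluronidase, given the month's wait. I'd skip CreERT2, which still needs efficient delivery and adds both leaky early recombination and tamoxifen effects on signalling.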